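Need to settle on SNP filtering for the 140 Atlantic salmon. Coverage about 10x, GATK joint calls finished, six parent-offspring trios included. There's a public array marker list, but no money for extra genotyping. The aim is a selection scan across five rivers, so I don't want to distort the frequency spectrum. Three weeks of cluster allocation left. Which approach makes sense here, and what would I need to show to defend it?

I'd use hard filters tuned on your trios, because VQSR trained on common array SNPs can penalise rare alleles. Start with GATK's standard SNP cutoffs, require 90% call rate per river, and mask excess depth and collapsed duplicates (HDplot helps). Avoid MAF and pooled Hardy-Weinberg filters.

To defend it, show that:

- Mendelian errors fall, and alleles seen in only one parent transmit about half the time.
- Recovery of polymorphic array sites stays high, and Ti/Tv is stable across frequency bins.
- Each river's spectrum and top hits survive looser and stricter filtering.

If you also try VQSR, use only array sites passing your hard filters as training and truth, since poorly called markers can teach it to accept artifacts.

Exclude the offspring from the scan. Spend one week tuning, then check the spectra with ANGSD while you have allocation, since genotype quality cutoffs at 10x can skew them.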